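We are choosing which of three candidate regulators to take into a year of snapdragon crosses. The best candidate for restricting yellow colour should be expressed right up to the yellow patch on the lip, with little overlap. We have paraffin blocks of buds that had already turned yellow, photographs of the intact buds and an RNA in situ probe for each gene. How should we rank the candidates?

The ranking depends on each gene's distance from the yellow edge:

Measured offset = true offset + error in placing the boundaries.

A bud photograph shows a curved surface, whereas signal appears in a shrunken slice. Transferring the edge between them can turn abutment into overlap and reverse the ranking. Reading both edges in one slice largely removes that transfer error.

Although aurones are soluble, their pattern can survive in embedded snapdragon tissue until dewaxing and subsequent processing. The decisive step is therefore to photograph each section before removing its wax.

Inspect an unstained trial section in brightfield. If yellow is distinct, image all sections at fixed exposure and white balance, and check the pictures. Then hybridize, including sense controls, and image the same fields. Align on veins, mark the edges independently and count intervening cells in several buds per gene.

Favour consistent abutment, but call candidates tied when differences fall within the error at landmarks excluded from alignment. Pigment can also outlast earlier expression patterns. Evidence for retention is qualitative, so check fresh tissue before letting a few cells decide. If yellow is absent or smeared, use fresh photographs with traceable landmarks.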